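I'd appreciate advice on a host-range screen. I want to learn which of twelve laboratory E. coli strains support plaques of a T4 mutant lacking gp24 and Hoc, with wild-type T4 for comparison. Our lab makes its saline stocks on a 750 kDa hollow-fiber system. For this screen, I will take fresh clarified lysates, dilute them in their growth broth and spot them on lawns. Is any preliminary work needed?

You can start straight away. T4 missing both of those head proteins does lose more infectivity than wild type during hollow-fiber concentration and exchange into phosphate-buffered saline. Your phage, however, stay in broth and never enter the cartridge, so that loss has no opportunity to occur.

Spot tenfold dilutions of both lysates on each strain and on your usual host. After incubation, count separate plaques and divide each test strain's titer by the titer on the usual host. Use those ratios to score the panel.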